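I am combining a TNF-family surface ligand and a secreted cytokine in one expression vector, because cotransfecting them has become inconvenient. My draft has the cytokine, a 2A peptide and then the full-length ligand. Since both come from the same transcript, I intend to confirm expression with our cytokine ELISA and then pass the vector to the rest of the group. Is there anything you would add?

Your ELISA could approve a vector that displays almost no ligand. Type II membrane proteins can fail to reach the surface when placed downstream of a secreted product, with little change in secretion. Redraw it as ligand, 2A, cytokine, preserving the ligand's signal anchor and the cytokine's signal peptide. For 4-1BBL with IL-12, position matters much more than the extra residues this leaves on the ligand. Other pairs remain uncertain, so make your original as well. Check both against cotransfection, and require live-cell surface staining as well as secretion before sharing either.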